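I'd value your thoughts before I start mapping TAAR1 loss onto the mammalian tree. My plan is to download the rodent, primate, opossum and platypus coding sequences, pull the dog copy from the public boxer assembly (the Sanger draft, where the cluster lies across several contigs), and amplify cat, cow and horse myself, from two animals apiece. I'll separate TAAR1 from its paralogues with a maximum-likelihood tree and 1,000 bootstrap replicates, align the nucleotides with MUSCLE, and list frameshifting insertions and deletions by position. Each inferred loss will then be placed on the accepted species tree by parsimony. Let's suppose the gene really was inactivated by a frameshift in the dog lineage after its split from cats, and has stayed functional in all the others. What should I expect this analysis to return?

The first step is getting the right gene, and that should be straightforward. TAAR1 separated from its paralogues long before these mammals diverged, and a dog copy that has been decaying only since the split from cats should retain plenty of sequence to identify it. A frameshift also doesn't scramble a nucleotide alignment as it would a translated one. MUSCLE will simply open a gap whose length isn't a multiple of three.

The draft assembly gives me a moment's pause, because a miscalled base or a bad join can look like a frameshift. Could that change your result? In the case you describe, the dog gene really is broken, so an extra error would only lengthen the list of lesions on a branch that already has a loss. To hide the loss, an error would have to restore the reading frame, or a gap would have to remove the relevant sequence. The first is very unlikely, and the second would be obvious as an incomplete gene. TAAR1 is a single coding exon of roughly a kilobase, so it will probably sit within one contig even though the cluster spans several.

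That leaves the mapping. Cat is dog's closest relative in your sample and is intact, as are horse, cow and the more distant species, so one change explains everything. With no other dog-side carnivores sampled, you won't be able to say where along that branch it happened.

You should therefore get a well-supported TAAR1 clade containing the dog sequence, probably beside cat and perhaps on a somewhat longer branch. Dog will show the frameshift, likely followed by a premature stop and possibly accompanied by later lesions, while the other reading frames remain open. Parsimony will return a single loss of TAAR1, on the dog branch after its split from cats.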